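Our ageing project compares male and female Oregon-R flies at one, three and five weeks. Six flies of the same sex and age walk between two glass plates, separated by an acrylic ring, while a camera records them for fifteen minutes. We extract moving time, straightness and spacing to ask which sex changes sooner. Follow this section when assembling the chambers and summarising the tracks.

1. Fit the 3 mm ring for everyone. A 2 mm gap permits walking but disturbs female locomotion more than male locomotion.
2. Do not substitute 2.5 mm to reduce identity swaps. Evidence covers only 2 and 3 mm in one strain, so pilot any alternative against 3 mm in both sexes.
3. Record one group mean per video, because swaps barely affect most such means. Confirm this by correcting a few videos.
4. Tabulate the wall zone and centre separately, because whole-chamber means can mask central changes.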